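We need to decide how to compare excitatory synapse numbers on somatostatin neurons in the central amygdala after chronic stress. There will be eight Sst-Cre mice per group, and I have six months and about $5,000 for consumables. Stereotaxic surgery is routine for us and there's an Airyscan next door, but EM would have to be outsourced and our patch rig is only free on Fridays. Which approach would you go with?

I'd use a sparse viral fill with pre- and postsynaptic immunostaining, imaged on the Airyscan. It captures both spine and shaft synapses and suits your time and budget.

Inject 150 to 200 nl of Cre-dependent GFP AAV per side, piloting around 10^11 to 10^12 vg/ml in two or three spare mice to get separable dendrites. Allow two weeks' recovery before stress, then perfuse with 4% PFA a day after the last session. Postfix for two to four hours, cut at 50 µm and stain for GFP, Homer1 and pooled VGLUT1 and VGLUT2, since cortical, thalamic and parabrachial inputs differ in transporter. In the pilot, check that most spine heads contain Homer1, and switch to PSD-95 with antigen retrieval if they don't.

Image two 30 to 50 µm dendritic segments from each of six to eight cells per mouse, at 63x with roughly 0.15 µm steps. Match subdivision, rostrocaudal level and imaging depth, and stain both groups together. Count paired puncta per micrometre blind, with the mouse as your n. Record spine density and punctum intensity too, because stress could change Homer1 content without changing synapse number, and trace some arbors in case dendritic length changes. Eight per group will reliably detect only large effects, around 1.5 standard deviations.

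Allow roughly $600 for virus, $2,200 for antibodies and the rest for supplies and imaging. Plan on six weeks for the pilot, two months for the cohort and the remainder for imaging and analysis, which will be the bottleneck.

Cre-dependent PSD95.FingR is the better choice if you struggle to assign puncta to cells, though it needs its own validation. Miniature EPSCs make a good follow-up in a separate cohort staggered to finish on Fridays, but their frequency also reflects release properties. Outsourced EM on sixteen mice would probably exceed your budget, so save it for confirming a clear result.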